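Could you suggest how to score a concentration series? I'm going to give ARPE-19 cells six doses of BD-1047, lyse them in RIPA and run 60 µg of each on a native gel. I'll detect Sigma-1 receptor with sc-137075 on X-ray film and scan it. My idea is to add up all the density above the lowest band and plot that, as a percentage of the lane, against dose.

That sum would inflate your oligomer percentages. Under these conditions the top region is background that remains in receptor knockout cells, even though the antibody gives one clean SDS-PAGE band.

Put wild-type and knockout lysates, with and without BD-1047, on the same native gel, and choose an unsaturated film. Score only regions that vanish in the knockout. If you have no knockout, provisionally take the lower region that the drug depletes as protomer (P) and the middle region that it strengthens as oligomer (O). Plot O/(O+P) against dose, leaving the top out entirely.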